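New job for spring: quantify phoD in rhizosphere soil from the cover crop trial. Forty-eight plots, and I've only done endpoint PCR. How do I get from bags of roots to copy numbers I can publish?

I'd use a soil DNA kit and SYBR qPCR against a plasmid standard, reporting phoD copies per gram of dry soil. Get the assay working on spare soil before spring.

- Pool roots from three to five plants per plot, keep them cold and process within a day. Shake off loose soil, brush off and mix what still clings, and freeze at -80 °C. Dry a portion at 105 °C for moisture content.
- Extract a weighed 0.25 g with a kit such as DNeasy PowerSoil Pro, randomising plots across batches with a blank in each. Measure DNA by fluorometry.
- Choose published primers. ALPS-F730 and ALPS-R1101 allow comparison with many studies but favour Alphaproteobacteria, so consider the broader set from Ragot and colleagues if coverage matters more.
- Clone and sequence a phoD amplicon, linearise and quantify the plasmid, and make fresh tenfold dilutions from ten million to ten copies per reaction. A synthetic fragment is easier if you don't clone.
- Start with 20 µL reactions containing 0.4 µM of each primer and 2 µL of diluted DNA. After enzyme activation, run 40 cycles of 95 °C for 15 seconds, annealing for 30 and 72 °C for 30, then a melt curve. Choose the annealing temperature from a 55 to 62 °C gradient, checking products on a gel.
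- Deep-sequence products from a few contrasting plots, unless your primers have been validated that way in similar soil. Broad primers can amplify unrelated genes, inflating SYBR counts despite a correct band and Sanger read. Search the reads against a general database, and change primers if the phoD share is low or differs between treatments. Without this validation, report apparent copies and say they may be inflated.
- Test several extracts at 1:10 and 1:100. A gap near 3.3 cycles means 1:10 is free of appreciable inhibition.
- Run triplicates over three plates, each with standards, no-template controls and a shared soil DNA. Aim for 90 to 110% efficiency and R squared above 0.99, though degenerate primers often run a little less efficiently.

Multiply copies per reaction by the dilution factor and elution volume, then divide by template volume and dry soil mass. Analyse log-transformed values with plots as replicates, and keep whole field blocks on the same plate so plate effects can't mimic treatments. The MIQE checklist tells you what to record for publication.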